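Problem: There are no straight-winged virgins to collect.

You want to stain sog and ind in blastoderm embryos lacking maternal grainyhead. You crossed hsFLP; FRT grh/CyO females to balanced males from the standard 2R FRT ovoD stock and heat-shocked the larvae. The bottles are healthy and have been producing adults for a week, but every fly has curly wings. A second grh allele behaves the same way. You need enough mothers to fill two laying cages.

Replace the ovoD chromosome with an FRT chromosome carrying maternally expressed GFP, and select the embryos by eye. The common 2R ovoD chromosome is lethal over grh alleles, probably because the insertion disrupts grh, though that has not been mapped. About a third of adults should lack the balancer. If they are also missing without heat shock, gentler shocks and extra bottles will not help.

1. Match the GFP to your allele's arm and FRT, for example FRT42D ubi-GFP for FRT42D grh.
2. Cross males of that stock to hsFLP; FRT42D grh/CyO virgins.
3. Give the larvae one to two hours at 37°C on each of two consecutive days.
4. Collect straight-winged virgins and cage them with males lacking GFP. Use wild-type males for maternal loss alone, or grh heterozygotes to remove zygotic function from half the clone embryos too.
5. Set the fluorescence microscope using GFP and non-GFP embryos, then pick the dark embryos before fixation. Only homozygous mutant germlines produce them. Unshocked mothers should lay essentially only bright eggs.
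6. Run a pilot, because nonrecombinant germlines still lay and most eggs will glow. Divide your target by the product of the dark fraction and the fraction recovered at the right stage to get the number to screen. Hybridize sog and ind together to save material.

If the fathers carry CyO, ftz-lacZ, check that half the picked embryos stain. This reporter can go undetected without maternal grh, so counting stripeless embryos as zygotic nulls could inflate that class up to twofold. If staining falls short, validate a different marker or leave the genotype unassigned.

Finally, repeat with the second allele and with deficiency-carrying fathers. Paternal tests alone cannot exclude a linked maternal-effect mutation. Compare closely staged embryos and describe the full range of patterns.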